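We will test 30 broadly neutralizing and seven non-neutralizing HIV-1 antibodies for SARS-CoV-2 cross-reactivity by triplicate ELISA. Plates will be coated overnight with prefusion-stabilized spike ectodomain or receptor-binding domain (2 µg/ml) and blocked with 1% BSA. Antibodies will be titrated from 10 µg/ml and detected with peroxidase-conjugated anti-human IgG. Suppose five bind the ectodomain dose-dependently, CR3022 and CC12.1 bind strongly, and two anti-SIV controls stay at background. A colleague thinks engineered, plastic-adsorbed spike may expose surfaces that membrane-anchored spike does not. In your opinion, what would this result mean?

I'll start with the amounts. Assuming 100 µl per well, coating supplies 200 ng of spike, or roughly 0.4 pmol of trimer, of which only part sticks. The top antibody concentration is about 67 nM, or 7 pmol per well. Antibody is therefore in excess at the top, and a dense coating allows both arms to bind. Even modest affinities could give a signal, so I'd compare whole curves. Binding that fades below 1 µg/ml would be far weaker than that of a good spike antibody, which typically titrates down to tens of ng/ml or less.

Could these five just be sticky? Some HIV broadly neutralizing antibodies are polyreactive, which the anti-SIV controls don't address. Still, those controls and the 32 negative test antibodies argue against general plate background, and BSA-only wells would easily expose binding to the blocker. There is also a credible basis for recognition: spike carries 66 potential N-glycan sites per trimer, some bearing the oligomannose that several HIV antibodies recognize.

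My colleague's point is reasonable, since adsorption can distort some trimers and a soluble ectodomain exposes its base. CR3022 and CC12.1 show that folded receptor-binding domain is present, without certifying every trimer. But to explain the result away, essentially all the binding would have to involve surfaces absent from anchored spike. Stabilization preserves most of the native exterior, and glycans are exposed in either form. I could see this affecting an individual weak binder, but it is a less likely explanation for all five.

I'd take the result as real cross-reactivity of five HIV antibodies with recombinant spike, probably through glycans or polyreactive binding sites. If they miss the isolated receptor-binding domain, their targets probably lie elsewhere. I'd expect at least some to bind membrane-anchored spike, and staining spike-expressing against untransfected cells would show which. The ELISA doesn't establish neutralization or protection.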